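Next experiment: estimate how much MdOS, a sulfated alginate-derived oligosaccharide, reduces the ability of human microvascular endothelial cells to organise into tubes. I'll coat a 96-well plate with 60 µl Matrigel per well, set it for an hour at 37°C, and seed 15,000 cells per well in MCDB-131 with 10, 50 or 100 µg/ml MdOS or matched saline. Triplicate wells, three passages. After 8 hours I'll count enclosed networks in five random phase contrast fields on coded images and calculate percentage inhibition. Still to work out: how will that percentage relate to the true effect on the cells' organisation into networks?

An enclosed network counts only when its boundary is complete, so one broken connection can remove a loop while most of the cord remains. That would matter if I wanted total tube length, but joining up is the very ability I am measuring. At this density, controls should form plenty of loops by 8 hours, which is too soon for proliferation differences to contribute much. Random fields and coded images keep sampling and scoring even between groups.

Percentage inhibition, calculated as 100 × (1 − treated count/saline count), should therefore fairly estimate the reduction in network formation. I'll average fields, then wells, and report each dose's mean and spread across the three passages.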